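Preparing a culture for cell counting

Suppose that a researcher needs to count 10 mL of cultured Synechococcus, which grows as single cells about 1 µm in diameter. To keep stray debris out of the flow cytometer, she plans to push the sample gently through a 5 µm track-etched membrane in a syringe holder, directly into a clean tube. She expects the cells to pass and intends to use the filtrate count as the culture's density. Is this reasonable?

Her expectation is correct. Heavy prefiltration losses of these cells arise with 20 µm cartridges, both spun-bonded and pleated, which cost a third to a half of the population. Someone replacing a membrane with a cartridge should therefore begin with 35 µm pleated polypropylene and compare recoveries by counting.

Here the only filter is a 5 µm track-etched membrane, which gives nearly full recovery of Synechococcus in spite of its finer rating. She should mix the culture, filter it as planned and report the count without any correction for loss.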